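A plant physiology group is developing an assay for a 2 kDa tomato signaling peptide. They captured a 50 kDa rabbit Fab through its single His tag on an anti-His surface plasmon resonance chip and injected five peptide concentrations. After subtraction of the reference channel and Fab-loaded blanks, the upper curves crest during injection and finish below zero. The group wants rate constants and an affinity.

Response tracks mass, so signal equals peptide gained minus Fab lost. Binding can apparently release singly His-tagged Fab, which peptide-free blanks cannot correct. Losing 1% cancels 0.01 × 50/2, a quarter of maximum signal, biasing global 1:1 fitting.

Therefore, fit association only before the downturn, using R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration gives ka. Lost Fab lowers the baseline, so fit dissociation separately to R = A × exp(−kd × t) + offset, allowing negative offsets. Then KD = kd/ka. This is approximate, so switch to biotin capture if shifting the windows moves the estimates.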